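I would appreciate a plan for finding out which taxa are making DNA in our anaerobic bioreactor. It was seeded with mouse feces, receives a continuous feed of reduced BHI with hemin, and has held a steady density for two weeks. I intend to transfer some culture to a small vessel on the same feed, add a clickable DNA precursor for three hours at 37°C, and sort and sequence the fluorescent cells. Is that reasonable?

Yes, go ahead. The medium becomes a problem when fecal cells are labeled in diluted fecal supernatant alone, which gives almost no signal and probably cannot support replication. Your community receives rich broth continuously and is growing fast enough to replace the cells washed out. Its medium needs no adjustment, and your question concerns growth in that very medium.

Keep the transfer anaerobic and maintain the same dilution rate. Use 20 µM EdU in both the small vessel and its feed, and process a matching sample without EdU. After three hours, fix in 40% ethanol, click with 5 µM far-red azide, wash, and counterstain with SYBR Green.

Calculate positives as a fraction of DNA-stained cells and subtract the clicked control's fraction. To book the sorter, divide your target cell count by the product of that corrected fraction, event rate and recovery.

Sequence the starting culture, the whole incubated sample, the positives and the sheath fluid. Judge enrichment against the incubated sample. Some taxa grow without labeling, so test an isolate before interpreting any important absence.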